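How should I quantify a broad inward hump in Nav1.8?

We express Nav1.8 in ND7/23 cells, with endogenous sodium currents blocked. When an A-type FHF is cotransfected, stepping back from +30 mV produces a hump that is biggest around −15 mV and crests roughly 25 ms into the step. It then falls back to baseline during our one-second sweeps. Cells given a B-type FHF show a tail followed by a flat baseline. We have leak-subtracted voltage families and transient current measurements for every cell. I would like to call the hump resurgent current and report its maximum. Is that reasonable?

Yes. That timing is normal for Nav1.8, whose resurgent current peaks after roughly 10–45 ms and is largest near −15 mV.

A late maximum deserves suspicion when it belongs to a current that rises, stays on, and appears without the blocking protein. This happens in Nav1.9, where true resurgence peaks at about 2 ms and a separate, sustained component, probably window current, develops afterward. Those recordings need an early measurement that leaves the late component out.

Your hump returns to baseline, and your B-type controls are flat after the tail. There is no sustained component to separate, so an ordinary peak measurement will do.

1. Overlay A-type and B-type traces at each voltage, after scaling each to its cell's peak transient current.
2. Mark the time at which the control tail has largely disappeared. Use it as the start of the search in both groups.
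3. Find the largest leak-subtracted inward current between that mark and the end of the step. Glance at the selected points to make sure that they lie on the hump and are not noise spikes.
4. Take the peak transient current from the same cell's current-voltage family.
5. Calculate percent resurgent current as 100 × (hump amplitude)/(peak transient amplitude).
6. Plot the percentage against repolarization voltage, with the B-type cells alongside, and give the time to peak as well.

Do not borrow a search window of only a few milliseconds from a Nav1.9 protocol. It would close while your current was still rising and substantially underestimate the amplitude.

For the figure, show one full-length sweep from each group. Readers can then see the delayed rise, the decay, and the dependence on the A-type FHF, which together support calling this current resurgent.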